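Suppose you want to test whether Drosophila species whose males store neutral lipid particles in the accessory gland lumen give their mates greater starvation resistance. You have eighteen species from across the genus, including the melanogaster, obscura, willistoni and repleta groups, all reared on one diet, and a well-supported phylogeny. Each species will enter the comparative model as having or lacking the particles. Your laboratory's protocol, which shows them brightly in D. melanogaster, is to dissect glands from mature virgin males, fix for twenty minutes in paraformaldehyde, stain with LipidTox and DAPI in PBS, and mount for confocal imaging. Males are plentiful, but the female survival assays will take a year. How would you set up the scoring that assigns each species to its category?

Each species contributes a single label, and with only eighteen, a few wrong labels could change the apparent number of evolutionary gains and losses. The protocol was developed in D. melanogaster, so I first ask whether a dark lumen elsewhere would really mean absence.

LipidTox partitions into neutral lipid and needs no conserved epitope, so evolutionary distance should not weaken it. But does the dye reach the lumen in every species? It must pass a muscle sheath, an epithelium and fixed secretion, any of which could differ across the genus. Being lipophilic helps without guaranteeing access. I cannot predict which species, if any, would be affected, but comparing intact and opened glands would show it.

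This risk matters because every male of an affected species could give the same false negative. Replication and blinding would not catch it, a bright D. melanogaster control would only validate the reagents, and stained epithelial droplets would only show that dye reached the wall. Detergent might extract the particles, whereas puncturing bypasses the wall for the cost of a few spare males.

I would stain about ten mature virgin males per species and score recurring luminal particles as present. Every faint or negative species would remain unknown until further fixed glands had been punctured and stained, and would be scored absent only if the exposed contents stayed negative. My two precautions would be to confirm by transmitted light that secretion remains, and to puncture D. melanogaster alongside to show that particles survive handling. I am fairly confident in those categories, and would settle them before starting the survival assays.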